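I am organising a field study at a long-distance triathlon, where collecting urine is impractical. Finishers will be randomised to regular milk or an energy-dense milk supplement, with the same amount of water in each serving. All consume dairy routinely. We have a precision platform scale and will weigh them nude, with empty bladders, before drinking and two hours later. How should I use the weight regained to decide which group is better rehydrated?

A quick comparison of weights would count unabsorbed gut fluid as rehydration. After a race, even regular dairy consumers may malabsorb the dense supplement, look heavier at two hours, and then lose that advantage as diarrhoea.

Follow both groups for at least four hours. Weigh athletes before and after every defecation, bladder emptied first, and take 75–90% of the drop as stool water. Compare these losses between groups, including zeros. Final weight already reflects them, so do not subtract them twice, but allow for drink solids. Check plasma osmolality and ask about later diarrhoea before declaring either drink better.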